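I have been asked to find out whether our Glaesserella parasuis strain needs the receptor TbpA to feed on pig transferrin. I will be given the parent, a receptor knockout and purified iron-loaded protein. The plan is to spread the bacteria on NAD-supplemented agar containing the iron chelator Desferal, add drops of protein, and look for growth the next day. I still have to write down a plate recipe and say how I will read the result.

The natural first move is to add just enough Desferal to clear the lawn and then compare strains. But that only shows that the agar cannot feed them. In Moraxella catarrhalis O35E on brain heart infusion agar, 20 µg/ml clears the lawn, yet a TbpA knockout grows like its parent on human transferrin. It takes 30–50 µg/ml to stop it. If my organism behaves similarly, I would wrongly dismiss its receptor.

So I will let the knockout set the recipe.

1. I will pour plates at 10, 20, 30, 40 and 50 µg/ml as a starting series.
2. I will spread the strains separately, borrowing the Moraxella inoculum of 100 µl of log-phase culture at OD600 0.05. I will skip iron starvation, which reduces wild-type growth in O35E.
3. I will spot 5 µl of 50 mg/ml iron-loaded transferrin, purified by size exclusion, with buffer beside it.
4. I will incubate at 37°C with 5% CO2 overnight, or for as long as our parent normally needs.
5. I will keep concentrations where only the parent grows, and only on protein. If the knockout or background grows, I will go higher. If the parent fails, I will go lower.

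Any further knockouts will be tested at both ends of the accepted range. O35E without the accessory transporter CopB grows weakly at 30 µg/ml and fails at 40–50, so the top end alone can make a helper look essential.

My benchmate asks, "Are you sure more chelator will separate them in a pig bacterium?"

No, I am not. That range belongs to O35E, and my strain might have no such window. If nothing separates the pair, I will try less protein or another preparation and make no claim of receptor dependence yet. I will pour the series first and write the recipe from it.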